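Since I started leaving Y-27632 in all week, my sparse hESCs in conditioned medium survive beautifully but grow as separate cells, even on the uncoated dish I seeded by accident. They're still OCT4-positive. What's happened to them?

This is almost certainly a reversible effect of the Y-27632. ROCK drives the myosin II contraction that both maintains E-cadherin junctions and kills isolated hESCs, so inhibited cells survive and scatter, and can keep self-renewing that way. The inhibitor also lets them attach to bare plastic in conditioned medium, probably helped by attachment factors from the feeders. Without the drug, or in mTeSR, most wouldn't stick.

- To check, replate fairly densely on your usual matrix and withdraw the drug after 24 hours. Compact colonies should return within a few days.
- If they don't, stain for NANOG and TRA-1-60, since OCT4 lingers in early differentiation, and thaw an earlier vial if those are low.
- If sparse cells now thrive without the drug, test for culture adaptation, especially 20q11.21 gain.

For routine maintenance, use it only for the first day after splitting.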